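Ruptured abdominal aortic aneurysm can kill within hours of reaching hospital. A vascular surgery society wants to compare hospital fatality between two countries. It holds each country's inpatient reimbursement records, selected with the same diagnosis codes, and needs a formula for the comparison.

Dividing inpatient deaths D by cases N seems natural, but billing decides who is counted. Suppose one country bills E emergency deaths as outpatient visits. Both its counts lose E, lowering its rate despite identical outcomes. Reversing that loss gives (D + E)/(N + E).

If E is unknown, note that those deaths fall mostly on arrival day. Removing all N0 same-day stays, including their D0 deaths, in both countries gives approximately comparable populations, with mortality (D − D0)/(N − N0). Evidence beyond infarction is lacking, so compare both corrections where possible.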